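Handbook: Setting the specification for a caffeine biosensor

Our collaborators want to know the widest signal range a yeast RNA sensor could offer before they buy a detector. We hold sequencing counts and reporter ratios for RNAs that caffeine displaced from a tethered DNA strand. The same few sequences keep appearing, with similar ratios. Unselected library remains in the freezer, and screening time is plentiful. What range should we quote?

Ordinarily you would quote the best existing clone, but capture disfavours RNAs whose docking region pairs internally, so stronger sensors may have washed away.

1. Run about ten separate rounds on immobilised ligand, starting from unselected library, since this requires no docking.
2. Assay late pools clone by clone, however flat their medians. Finding a hit of frequency f with 95% probability takes about 3/f clones.
3. Quote the best retested ratio from either route. How often columns improve it is unknown, so check whether their hits hybridise poorly to the tethered strand.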